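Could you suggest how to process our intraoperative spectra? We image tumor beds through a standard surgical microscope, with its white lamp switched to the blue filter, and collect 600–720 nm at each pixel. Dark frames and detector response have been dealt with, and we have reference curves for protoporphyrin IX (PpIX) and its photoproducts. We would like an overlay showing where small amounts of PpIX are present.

Give the background freedom to rise. Lamp light leaking through your filter survives those corrections and can exceed the falling autofluorescence, so forcing a decline probably hides weak PpIX. Check by refitting blanks with known signals added.

Fit nonnegative PpIX and photoproduct amplitudes plus b₀ + b₁(λ − 660)/60, allowing **either sign for b₁** and leaving b₀ free. Then judge each pixel by its own uncertainty. With PpIX amplitude a and its 99.99% confidence half-width h, set opacity to max(0, 1 − h/a), or zero when a is zero.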